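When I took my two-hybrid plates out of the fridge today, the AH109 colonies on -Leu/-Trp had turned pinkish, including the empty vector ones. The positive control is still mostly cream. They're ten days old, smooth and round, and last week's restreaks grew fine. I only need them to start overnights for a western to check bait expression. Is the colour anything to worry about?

No, the colour is normal for AH109, and those colonies are fine for your overnights. The strain's only working ADE2 gene is a two-hybrid reporter, so without an interaction the cells accumulate a red pigment as the adenine in the plate runs low. This often deepens in the fridge. Your positive control stays cream because its interaction switches ADE2 on. Pink tells you nothing about whether the bait is expressed.

Pick from last week's restreaks if they're handy, and inoculate 5 mL of SD -Leu/-Trp for each of two or three independent transformants, since expression varies between them. Vortex to break up clumps and shake overnight at 30°C. Adding adenine hemisulfate to about 40 to 100 mg/L reduces the pigment and helps growth without affecting plasmid selection.

In the morning, dilute to an OD600 of about 0.15 to 0.2 and harvest at 0.4 to 0.6, usually four to six hours later. Log-phase cells are worth the wait, because saturated cultures tend to give less fusion protein and more degradation. For a quick extract, resuspend about 2.5 OD units of cells in 200 µL of 0.1 M NaOH, leave for five minutes at room temperature, pellet, and boil in 50 µL of SDS sample buffer for three to five minutes. Spin and load about 10 µL of the supernatant.

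Probe for the Gal4 DNA-binding domain, or for Myc if your bait is in pGBKT7, and expect the fusion to run about 20 kDa above your protein alone. The empty vector and positive control strains make useful antibody controls, and untransformed AH109 grown in YPDA will show any background bands. If the controls work but your bait is faint or degraded, try a TCA extraction with glass beads before concluding that it isn't expressed.

While you have the overnights, freeze some in 15 to 25% glycerol at -80°C, as the plates are only good for about a month in the fridge.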